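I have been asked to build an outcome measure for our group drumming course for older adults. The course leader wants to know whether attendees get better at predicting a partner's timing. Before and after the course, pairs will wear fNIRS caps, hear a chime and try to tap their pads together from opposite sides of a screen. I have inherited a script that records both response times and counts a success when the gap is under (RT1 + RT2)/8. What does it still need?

I should shrink the margin smoothly for quick taps and warn attendees that tapping quickly makes success harder. As the script stands, two people who pounce on the chime will land close together without predicting anything. An apparent benefit of drumming could just mean that they discovered this.

I'll measure each RT in seconds from chime onset. Below 1.6 s, I'll convert it to A = (exp(RT) − 1)/2.5, and otherwise leave A = RT. Success will require |RT1 − RT2| < (A1 + A2)/8. The gap must stay raw, since compressing it too would undo the penalty. At 0.3 s, this cuts the allowance from 75 to 35 ms. Attendees won't hear about the equation or the breakpoint.

They will need room to deliberate, so I'll allow 5 s for planning and a 6 s timeout, with penalties for premature or missing taps. Practice alone could also raise their later scores.

Other labs have had mixed results, and this may not suit older adults. I'll first ask some pairs to race and others to coordinate. If racing does equally well, I'll tighten the fast margins further.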